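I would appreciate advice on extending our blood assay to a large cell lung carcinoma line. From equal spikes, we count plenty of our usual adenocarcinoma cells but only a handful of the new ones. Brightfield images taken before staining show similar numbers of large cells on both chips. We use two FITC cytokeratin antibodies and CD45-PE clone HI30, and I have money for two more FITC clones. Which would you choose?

Spend the money on amplification. Your cells seem to be captured but dim, and with scarce cytokeratin even a wider direct cocktail can miss roughly nine in ten.

Apply unconjugated IgG1 primaries CK3-6H5, AE1 and AE3, wash, then add an IgG1-specific Alexa Fluor 488 anti-mouse secondary, which puts more dye on each target. Swap HI30 for IgG2a clone 5B1, or leukocytes will turn green too. Confirm the gain by staining matched aliquots both ways, with unspiked and no-primary controls. Cells entirely lacking cytokeratin will still go uncounted.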